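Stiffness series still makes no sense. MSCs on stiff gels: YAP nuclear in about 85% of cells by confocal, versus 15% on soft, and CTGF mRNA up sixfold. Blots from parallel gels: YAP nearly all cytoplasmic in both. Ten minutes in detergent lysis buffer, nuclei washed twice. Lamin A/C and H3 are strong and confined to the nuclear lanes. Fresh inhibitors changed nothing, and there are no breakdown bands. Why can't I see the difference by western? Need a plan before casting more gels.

Your nuclei are probably losing YAP during the prep. Ten minutes in detergent plus two washes can let this mobile protein escape, while lamin and H3 stay anchored. The imaging and CTGF agree, so I'd trust them. Ordinary fractionation often works for YAP and leakage varies between labs, so confirm it in yours.

Before casting more gels:

1. Test extraction using sparse MSCs on glass, where YAP should be nuclear. Fix directly or after one, three and ten minutes in your buffer. Fading nuclear staining would confirm leakage.
2. Work out a faster prep on plastic. Try 0.1% NP-40 in cold PBS for under a minute, a ten-second spin and one quick detergent-free rinse. Blot equal cell equivalents, including the rinse, with a soluble nuclear marker such as PCNA.
3. In parallel, try DSP, a cleavable crosslinker that can hold YAP on chromatin through washes. Treat rinsed, attached cells with fresh 1 mM DSP in PBS for 30 minutes at room temperature, then quench with 30 mM Tris pH 8.0 for 15 minutes. Rinse, fractionate without reducing agents, and heat in sample buffer with DTT. Compare with imaging and a no-DSP control, and check for cytoplasmic carryover.
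4. If you detach cells before lysis, switch to lysing in place, because losing tension itself sends YAP out of the nucleus.

Only return to fractionating gels once you can recover nuclear YAP from plastic. If you can't, blot whole-cell lysates for phospho-S127 and total YAP. Inverting each gel onto a drop of SDS buffer keeps the sample concentrated. Stiffness can also act independently of that phosphorylation, so a flat ratio wouldn't overturn your result.

You don't need a fractionation blot to make this case. Nuclear to cytoplasmic ratios from three independent experiments at matched density, supported by CTGF, CYR61 and ANKRD1 expression, are good evidence.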